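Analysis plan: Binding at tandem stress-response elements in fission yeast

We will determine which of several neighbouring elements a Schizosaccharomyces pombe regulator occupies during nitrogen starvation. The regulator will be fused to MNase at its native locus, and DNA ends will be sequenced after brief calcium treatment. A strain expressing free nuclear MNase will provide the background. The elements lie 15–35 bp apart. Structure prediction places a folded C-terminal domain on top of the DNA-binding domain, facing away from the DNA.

Primary analyses will use fusions carrying the full 33-residue linker, tagged at each terminus separately. We will not shorten it to improve resolution, because the outward-facing domain could leave MNase out of reach, and terminus position appears to matter more than linker length. Only fusions showing calcium-dependent cleavage will proceed. Elements will be assigned using each fusion's background-subtracted profile at isolated, oriented motifs, supported by individual motif mutations. Because this guidance comes from a few budding yeast proteins, any shorter linker will be evaluated alongside the long one.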